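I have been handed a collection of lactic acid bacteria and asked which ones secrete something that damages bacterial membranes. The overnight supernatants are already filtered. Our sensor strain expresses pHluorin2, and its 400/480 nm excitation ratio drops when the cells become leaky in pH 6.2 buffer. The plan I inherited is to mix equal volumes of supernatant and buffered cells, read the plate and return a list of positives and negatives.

A quick list could contain both false hits and missed producers. Acidic, lactate-rich supernatant can dim pHluorin2 and erase both excitation peaks, even mixed 1:1 with 200 mM MES, leaving a meaningless ratio.

I will therefore bring the supernatants to pH 6.2 with NaOH first. I will also excite at 440 nm, accepting a ratio only where F440 < (F400 + F480)/2. Wells without that trough, apparent negatives included, get a pH check and a repeat. How often this happens is unknown, so I will compare raw and neutralized control spectra.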